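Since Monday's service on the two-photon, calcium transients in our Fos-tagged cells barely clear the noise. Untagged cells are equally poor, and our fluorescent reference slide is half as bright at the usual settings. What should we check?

My best bet is that less laser power is reaching the sample, through misalignment or a changed power calibration. The dim slide puts the fault in the microscope, and since signal scales with power squared, a 30% loss would halve it.

Measure power after the objective at your usual wavelength and settings, and compare it with your records. If it's low, start with the first item below. If it's normal, skip to the second.

1. The beam may be clipped or attenuated. Check the wavelength, laser output and Pockels cell or waveplate calibration. Uneven brightness across a uniform slide suggests misalignment, which the engineer or your laser-trained person should correct.

2. The pulses may be broader, which reduces excitation at the same average power. If you have dispersion compensation, restore the old value or sweep it for maximum slide brightness. Check that the laser is mode-locking cleanly too.

3. Emitted light may be getting lost. Check PMT gain and preamplifier settings, and that the correct filters and dichroic are fully seated. If only one channel is dim, look here first.

4. The focus may be degraded. Clean the objective, check its correction collar and immersion, and image 0.2 micrometre beads. An elongated spot suggests aberration or an underfilled back aperture, perhaps from a moved beam expander.

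Also take a recording with the shutter closed. Raised background or stripes would suggest that a light leak or electrical pickup is adding noise.

If these checks don't restore the signal, call the engineer back with the before and after slide images and power readings, and ask exactly what was adjusted. Restoring your previous measured power at the sample is fine, but exceeding it to compensate risks heating the tissue.

Hold off on new tagging until the slide is back to normal, and flag every session since Monday, because missed transients will make both populations look less active.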